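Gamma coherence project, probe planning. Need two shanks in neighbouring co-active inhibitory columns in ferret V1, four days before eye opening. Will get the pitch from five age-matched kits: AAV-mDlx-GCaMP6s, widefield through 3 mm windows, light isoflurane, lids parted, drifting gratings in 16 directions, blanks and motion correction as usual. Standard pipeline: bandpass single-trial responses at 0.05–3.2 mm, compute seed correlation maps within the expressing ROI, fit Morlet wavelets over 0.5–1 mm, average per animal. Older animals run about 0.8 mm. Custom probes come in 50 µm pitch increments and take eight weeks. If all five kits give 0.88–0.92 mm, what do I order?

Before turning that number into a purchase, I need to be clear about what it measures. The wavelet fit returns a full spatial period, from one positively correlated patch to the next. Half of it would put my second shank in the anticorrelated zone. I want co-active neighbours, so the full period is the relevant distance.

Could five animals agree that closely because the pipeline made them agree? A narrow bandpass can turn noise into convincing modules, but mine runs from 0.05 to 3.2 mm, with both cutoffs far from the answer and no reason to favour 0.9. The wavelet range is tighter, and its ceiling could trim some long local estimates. More seriously, the fit has to return a best wavelength even when nothing repeats. What would it give if gratings drove these young interneurons as one broad sheet? Nothing in the plan establishes that their evoked activity is modular before eye opening. A broadly correlated map cropped to the ROI is a plateau with edges, and those edges could favour the longer wavelets. Five similar ROIs could then all give about 0.9 mm without a single column. That would also explain why a younger, smaller cortex seems more widely spaced than an older one.

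I can test this on the same recordings. I'll fill each kit's ROI with a uniform map, or a smooth nonperiodic decay with matched noise if mean subtraction erases it, run the identical fit and compare real and null values across animals. I'll also look in the real maps for repeating patches, with correlation dipping and rebounding over distance.

So I order nothing on 0.88–0.92 mm alone. The 900 µm order goes in only if the estimates depart from their nulls and patches recur at that distance. Otherwise spacing isn't established, and both shanks risk sitting in one co-active field.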